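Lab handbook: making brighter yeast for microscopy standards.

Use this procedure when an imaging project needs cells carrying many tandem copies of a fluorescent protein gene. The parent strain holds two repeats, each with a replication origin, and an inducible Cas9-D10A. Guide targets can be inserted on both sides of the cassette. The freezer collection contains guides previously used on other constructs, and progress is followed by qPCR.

People usually insert the most active target on both sides, which can slow expansion or prevent it altogether.

1. Combine a strong target with a different one about a third to half as effective, expressing both guides. Unequal nicks can reinforce each other.
2. Prepare a weak-partner version as well, because poor solo activity can hide a large contribution to a pair.
3. Measure every guide singly in the assembled cassette. Strength changes with position, so old rankings are provisional.
4. Induce singles, pairs and guideless controls for about three days, using at least three cultures each to reveal variation.
5. Divide copies gained by doublings, totalling log2(final density / initial density) across passages. This accounts for growth differences.
6. Assess synergy as pair rate over summed solo rates, testing interaction by two-way ANOVA corrected for multiple comparisons. Choose the fastest pair, since ratios can mislead.
7. If gains stall, weaken one flank. Evidence is sparse and no ideal balance is known, so compare alternatives.
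8. Check arrays by long reads and select on brightness, because qPCR shows neither arrangement nor expression.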